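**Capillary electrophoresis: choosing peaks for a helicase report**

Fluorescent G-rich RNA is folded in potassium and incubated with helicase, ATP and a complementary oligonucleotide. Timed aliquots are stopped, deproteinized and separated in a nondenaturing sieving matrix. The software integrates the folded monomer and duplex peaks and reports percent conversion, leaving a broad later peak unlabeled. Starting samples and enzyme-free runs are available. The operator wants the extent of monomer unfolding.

**Why the default can fail:** The unlabeled peak may contain intermolecular quadruplex. If the helicase converts it to duplex, reported conversion rises even when no monomer opens. Leaving it out of the denominator inflates the figure further.

**Corrective action:** Assign peaks by injecting folded RNA alone, preformed duplex and RNA annealed in lithium, which should reduce intermolecular material. Do not assume that gel migration order applies.

Integrate every RNA peak in every run, correcting areas for migration time where the instrument requires it. Divide each area by their sum and plot all fractions against reaction time. From the monomer fraction m, calculate U(t) = 1 − m(t)/m(0). Compare replicates with the enzyme-free runs, and see which fraction falls as duplex rises. An unchanged m means no detectable intramolecular unfolding, whatever conversion the software prints.

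**Verification:** This reasoning comes from limited gel evidence, so check your assignments by running a split sample on a native gel. Keep the two-peak calculation only for substrates whose intermolecular peak is negligible throughout.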